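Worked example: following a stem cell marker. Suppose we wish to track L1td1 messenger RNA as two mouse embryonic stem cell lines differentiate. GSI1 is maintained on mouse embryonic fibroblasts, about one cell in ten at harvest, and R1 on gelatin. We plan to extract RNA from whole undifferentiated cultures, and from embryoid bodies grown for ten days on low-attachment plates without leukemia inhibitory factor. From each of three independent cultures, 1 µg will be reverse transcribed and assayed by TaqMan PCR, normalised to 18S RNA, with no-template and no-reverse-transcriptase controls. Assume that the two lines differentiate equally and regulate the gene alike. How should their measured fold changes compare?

Let's start in the dish and follow the RNA. In R1, essentially all of it comes from stem cells. In GSI1, one cell in ten is a fibroblast, and its RNA comes along through extraction and reverse transcription.

Could those feeders supply L1td1, so that losing them looks like downregulation? To provide even half the starting signal, each would need about nine times as much transcript as a stem cell. L1td1 is associated with pluripotency and is barely expressed in fibroblasts, so we can dismiss that.

The feeders do contribute 18S, however, and so dilute our starting measurement. With equal RNA per cell, undifferentiated GSI1 reads at 90% of its true level, a shift of about 0.15 PCR cycles. If the larger feeders hold twice as much RNA, it reads at about 82%, or 0.3 cycles.

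Now we move into suspension. The growth-arrested feeders contribute very little after ten days, so both embryoid body samples are effectively derived from stem cells. Any change in 18S with differentiation is shared by the lines, and a constant difference in their expression cancels when we divide each by its own baseline.

We should therefore see L1td1 fall by about the same factor in both lines, with GSI1's fall smaller by roughly 10 to 20%. For illustration, a twentyfold drop in R1 would read as about sixteen- to eighteenfold in GSI1, a gap likely to be lost in ordinary variation between cultures.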